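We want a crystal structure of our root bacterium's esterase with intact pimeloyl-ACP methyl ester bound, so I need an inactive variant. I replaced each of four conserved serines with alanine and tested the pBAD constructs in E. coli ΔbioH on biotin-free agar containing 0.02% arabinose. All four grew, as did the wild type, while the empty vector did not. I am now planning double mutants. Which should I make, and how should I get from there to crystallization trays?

The detail that matters is the 0.02% arabinose in your plates. It lifts expression about fiftyfold over the basal level on glycerol, while growth takes only traces of biotin. A variant lacking its nucleophile can pass that test, so you may already own the construct you need. Hold off on the doubles.

1. Make M9 plates with 0.2% glycerol, 0.05% vitamin-free Casamino acids and antibiotic. Prepare biotin-free versions with and without 0.02% arabinose, both containing 0.1 U/mL avidin from the outset. Add a viability plate with biotin and no avidin.
2. Restreak all four variants and both controls on each.
3. Judge them without arabinose, provided the wild type thrives there and the vector fails. If the wild type needs help, raise arabinose gradually from zero and use the minimum effective amount.
4. Look for a variant that now fails. Growth only upon induction makes it your leading nucleophile candidate, while those matching the wild type probably have intact catalytic machinery. If all four still grow, turn expression down with glucose or a lower-copy plasmid, making sure the wild type continues to complement.
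5. Purify the candidate and verify that it is folded, because an unstable protein could behave identically on plates. Compare its activity with the wild type in a dilution series, such as 3 to 100 nM. A single concentrated reaction could make them look alike.
6. Before setting trays, incubate it with substrate at your crystallization concentration for a comparable time, and check by mass spectrometry that the ester survives. Residual activity in such mutants is sparsely documented and unexplained, but your induced plates suggest that some remains.

If the substrate survives, start screening. If it is cleaved, identify the catalytic histidine with the same plate test, combine that substitution with the serine change, and repeat the folding and substrate checks.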